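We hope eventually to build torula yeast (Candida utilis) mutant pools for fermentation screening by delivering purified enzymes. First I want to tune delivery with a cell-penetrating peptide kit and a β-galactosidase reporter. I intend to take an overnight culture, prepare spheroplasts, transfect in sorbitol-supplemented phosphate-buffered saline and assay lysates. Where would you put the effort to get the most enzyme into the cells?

Put it into the culture and the buffer. With Xfect as the peptide, active β-galactosidase enters torula yeast through its wall, and spheroplasting leaves total activity much the same. Using early-log cells in salt-free MES, however, multiplies that total by about two and a half relative to the standard saline procedure. The cells acquire more protein, possibly helped by a more porous young wall.

Grow a fresh YPD culture and harvest it under OD600 1. Resuspend at 4 × 10⁷ cells per mL in 10 mM MES, pH 6.0, omitting salt. Combine 4 µg of reporter with the manufacturer's dose of Xfect for 30 minutes at room temperature, add it to the cells for an hour at 30°C, and wash with PBS. Run a tube without peptide alongside.

The total includes enzyme stuck outside, so measure entry by applying 1% trypsin in PBS for 5 minutes at 37°C before washing and lysing. Later, confirm that your mutagenic enzyme acts in the nucleus. Build the workflow around intact young cells in MES.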